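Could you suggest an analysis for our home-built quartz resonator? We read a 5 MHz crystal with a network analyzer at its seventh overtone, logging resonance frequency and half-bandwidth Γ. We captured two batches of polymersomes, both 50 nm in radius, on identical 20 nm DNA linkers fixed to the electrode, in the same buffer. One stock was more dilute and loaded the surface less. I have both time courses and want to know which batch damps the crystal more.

First convert bandwidth to dissipation with ΔD = 2ΔΓ/f, using the unnormalized half-bandwidth shift and f = 35 MHz. Your instrument senses the same fluid motion as a commercial QCM-D. Particles on linkers disturb each other's flow even when far apart, so damping grows roughly as coverage^0.85 while |Δf| grows proportionally. Dividing ΔΓ by |Δf| would therefore favor your dilute batch, and that ratio has no reachable low-loading plateau to extrapolate to.

Zero both channels immediately before capture, and normalize Δf identically for both batches. Keep the points between the noise floor and saturation, binning them so that the final stretch does not dominate.

Check that log ΔD against log |Δf| gives parallel lines with slopes near 0.85, since support for that value comes from simulated rigid spheres and lipid vesicles. Then compare the batches by

a = exp[mean(ln ΔD − 0.85 ln |Δf|)].

The larger a marks the stronger damper at equal frequency shift. Report it with the exponent, units and range. If the slopes disagree, compare ΔD at one shared |Δf|.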